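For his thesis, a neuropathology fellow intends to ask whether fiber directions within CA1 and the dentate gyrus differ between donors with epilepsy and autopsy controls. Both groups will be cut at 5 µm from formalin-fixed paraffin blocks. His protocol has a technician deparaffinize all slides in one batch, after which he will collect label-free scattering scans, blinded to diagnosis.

Image both groups before the technician removes any paraffin, and turn the exposure down, since waxed tissue is considerably brighter. His question concerns gray matter, whose orientations are present in wax but lost after xylene in at least a portion of thin human hippocampal sections. White matter survives, making the failure easy to miss. Batching and blinding would not help if he were comparing noise with noise. H&E slides can still yield usable maps, though the stain may retrieve only part of the signal. Approve the protocol with scanning moved directly after sectioning and drying.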